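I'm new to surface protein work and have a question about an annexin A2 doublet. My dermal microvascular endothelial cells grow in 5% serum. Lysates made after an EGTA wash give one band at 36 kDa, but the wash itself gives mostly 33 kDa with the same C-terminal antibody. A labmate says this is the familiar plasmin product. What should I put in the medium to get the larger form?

**Best answer:** Add both α2-antiplasmin (0.66 µM) and fresh chymostatin (30 µM) for the whole incubation, up to 24 hours. Your smaller band may be mostly the work of a chymotrypsin-like enzyme, probably from serum. Plasmin makes a fragment of nearly equal size, so stopping just one protease lets the other keep clipping. The evidence comes from a single endothelial line, so check yours with untreated and single-inhibitor wells alongside. With the pair, the eluate should line up with your lysate band and show hardly anything beneath it.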